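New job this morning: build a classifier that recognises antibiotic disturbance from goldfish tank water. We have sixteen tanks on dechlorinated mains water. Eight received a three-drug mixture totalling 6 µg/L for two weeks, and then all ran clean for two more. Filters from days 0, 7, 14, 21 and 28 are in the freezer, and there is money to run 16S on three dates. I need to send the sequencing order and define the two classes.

The usual approach is to call everything after the first dose disturbed, since antibiotic effects linger in hosts. The flaw is that water can lose its shift within a week of washout, even with skin still altered, and may need two weeks to show a low dose. With one end-of-exposure date and one washout date, half my positives could look like controls. The model would probably learn individual tanks and raise false alarms.

Here is what I'll do instead.

1. I'll order day 14 first, as the likeliest contrast, then day 0. Day 21 comes third because I need to know about fading. Day 7 stays frozen unless early detection becomes the priority.
2. I'll reserve two treated and two control tanks before examining anything.
3. I'll provisionally mark baselines and controls undisturbed, treated day 14 disturbed, and treated day 21 "no detectable disturbance". Dosing history gets its own column.
4. I'll check those labels in the twelve training tanks, which is the step that matters most. For each date, I'll equalise read depth, calculate Bray–Curtis dissimilarities and run PERMANOVA, shuffling whole tanks. The comparison must be with same-day controls because untreated water drifts.
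5. I'll read R², the treatment sum of squares over the total, alongside p. Its chance average is 1/(n−1), about 0.09 here.
6. I'll call a treated set disturbed only if its distances to controls exceed control-to-control distances and the day 0 gap. Day 21 can qualify if excess divergence remains. Ambiguous sets stay out of training.
7. I'll fit the model and see whether scores in the reserved treated tanks climb by day 14 and drop afterwards.

The expected timing has thin support from cool tanks where drugs cleared quickly, and the skin–water contrast may partly reflect statistical power. Our distances take precedence. A low score won't tell me the goldfish have recovered.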